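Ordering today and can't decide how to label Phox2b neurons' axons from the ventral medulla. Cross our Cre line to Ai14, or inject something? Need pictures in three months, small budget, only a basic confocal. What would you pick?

I'd inject a Cre-dependent AAV into your Cre line. Ai14 marks every cell that has ever expressed Phox2b-Cre, including cranial motor, solitary tract, vagal sensory and autonomic neurons, so you couldn't tell which axons came from the ventral medulla. Breeding and raising the mice would also take most of your three months.

1. Order a ready-made aliquot of AAV-hSyn-DIO-EGFP in serotype 5 or 8, usually a few hundred dollars. Add chicken anti-GFP and a secondary antibody, since staining makes fine axons much easier to see.

2. Practice with dye while it ships. For the retrotrapezoid region, aim just beneath the caudal facial nucleus.

3. Pilot four Cre-positive mice, two each at about 5 × 10^11 and 2 × 10^12 vg/ml, plus a Cre-negative mouse at the higher dose to check for leak. Inject 50 nl over five minutes and wait another five before withdrawing. Inject one side only, which reveals crossing projections and is safer, because overexpression can damage neurons needed for breathing and swallowing.

4. Monitor weight and breathing daily even after good recovery, since some AAVs can cause sudden toxicity here at two to three weeks if too concentrated. Perfuse at three to four weeks, and cut 40 to 50 µm sections. Stain for GFP throughout, adding ChAT and TH at the injection site to identify any motor or catecholaminergic neurons you caught.

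5. Survey at 10x, then take short stacks of the terminal fields at 20x or 40x. A basic confocal is plenty.

That gives you first pictures in about six weeks, with time for one more round. If you need to distinguish terminals from passing fibers, choose a Cre-dependent membrane GFP with synaptophysin-mRuby instead. Ai14 is the better buy only if you want an overview of the whole lineage or are studying embryos. If you lack a stereotaxic rig or surgical approval, ask a neighboring lab or core today, as that could be your longest delay.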